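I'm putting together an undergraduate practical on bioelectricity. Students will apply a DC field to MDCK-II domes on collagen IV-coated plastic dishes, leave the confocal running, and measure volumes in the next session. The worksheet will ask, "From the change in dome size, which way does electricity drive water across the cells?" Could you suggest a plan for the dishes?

Students would see deflation amid a migrating monolayer and answer "outward", although leaking or collapsing domes shrink too. With migration stalled by PI3K inhibition, domes swell.

Give each group two dishes, free of silicone stencils. Pretreat both with 25 µM LY294002 for an hour at 37 °C, keep perfusing it, and stimulate only one. Have students choose domes with barely moving neighbors before measuring any volumes, then compare dishes. This won't settle flow direction in untreated cells, so change your question to "How does the field affect dome volume under PI3K inhibition?"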